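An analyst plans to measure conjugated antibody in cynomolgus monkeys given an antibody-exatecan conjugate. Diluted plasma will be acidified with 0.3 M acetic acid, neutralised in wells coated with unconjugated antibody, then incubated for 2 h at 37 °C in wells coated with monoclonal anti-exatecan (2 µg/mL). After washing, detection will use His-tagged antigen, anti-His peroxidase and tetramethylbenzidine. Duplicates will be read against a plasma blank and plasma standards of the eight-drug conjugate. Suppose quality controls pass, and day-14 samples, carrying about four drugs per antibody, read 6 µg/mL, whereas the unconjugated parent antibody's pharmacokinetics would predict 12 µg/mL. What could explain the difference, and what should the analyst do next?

This assay captures the conjugate through exatecan but detects it through its antigen-binding sites. One accessible drug can hold a molecule on the plate, and each captured antibody then gives about the same signal whatever its loading. The acid and unconjugated-antibody steps reduce masking by anti-drug antibodies. The result is essentially a count of antibodies that still carry payload.

Could four-drug molecules nevertheless read half as high as eight-drug standards? That would be a natural expectation with anti-exatecan as the detector. Here it would require capture efficiency to halve, which is unlikely with four drugs available, a dense coat and two hours to bind. Capture is most likely to suffer with only one or two drugs left. If loss is roughly random, only about 15% of molecules would carry two or fewer, and under 1% would carry none, too few to explain a 50% shortfall.

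The likeliest explanation is that conjugated antibody really is near 6 µg/mL because it clears faster than its parent. Attaching eight hydrophobic linker-drugs can increase nonspecific uptake, especially in the liver, and a twofold gap requires only one extra half-life's worth of elimination over 14 days. Anti-drug antibodies could also be accelerating clearance by then, and acid treatment cannot recover conjugate that has left the circulation.

The analyst should next measure total antibody in the same samples across the time course. A day-14 total near 6 µg/mL would confirm faster clearance, whereas a value near 12 would unexpectedly point to a substantial population with little or no payload. Steady divergence from the parent curve would favour an effect of conjugation itself, while an abrupt late fall in individual animals would call for anti-drug antibody testing.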